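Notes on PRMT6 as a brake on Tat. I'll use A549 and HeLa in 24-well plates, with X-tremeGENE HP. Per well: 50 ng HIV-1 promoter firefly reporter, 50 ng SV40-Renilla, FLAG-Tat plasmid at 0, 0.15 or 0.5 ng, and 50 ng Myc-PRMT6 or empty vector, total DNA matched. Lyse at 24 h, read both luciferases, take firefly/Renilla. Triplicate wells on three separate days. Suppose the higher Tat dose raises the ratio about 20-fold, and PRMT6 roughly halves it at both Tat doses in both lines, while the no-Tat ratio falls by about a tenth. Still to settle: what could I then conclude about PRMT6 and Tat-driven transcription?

A cell in this experiment takes up mixed plasmid complexes over several hours and begins making Tat, PRMT6 and both luciferases at about the same time. Tat binds TAR and recruits P-TEFb while PRMT6 accumulates in the same nucleus. At 24 hours both should still be expressed, and the small Tat doses make saturation unlikely. Lysis therefore captures the intended state, integrated over the preceding hours.

That cell's SV40 promoter also encounters PRMT6, a chromatin regulator, so a rise in Renilla could masquerade as repression. Renilla would have to roughly double to explain the result. Such a change should also halve the no-Tat ratio, which falls by only a tenth. An artefact would need to be Tat-dependent or be offset by a matching rise in basal firefly, and subnanogram Tat is unlikely to alter SV40 output so strongly. The raw counts already collected will show whether firefly carries the change.

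The cell might also make less Tat when it is expressing PRMT6. Matched DNA and a modest 50 ng dose make severe competition for expression machinery unlikely, and steady raw Renilla would argue against it. A selective change in Tat abundance remains possible, but that bears mainly on how the inhibition occurs.

The supported conclusion is that overexpressed PRMT6 preferentially reduces Tat-driven HIV-1 promoter activity in both lines, with little effect on basal activity. At the higher dose, transactivation falls from about 20-fold to about 11-fold (20 × 0.5/0.9), a reduction of roughly 45%. Attributing this to methyltransferase activity would require a catalytically inactive PRMT6, and claiming lower activity per Tat molecule would require measuring Tat levels. Showing that endogenous PRMT6 acts as a brake would require its depletion.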